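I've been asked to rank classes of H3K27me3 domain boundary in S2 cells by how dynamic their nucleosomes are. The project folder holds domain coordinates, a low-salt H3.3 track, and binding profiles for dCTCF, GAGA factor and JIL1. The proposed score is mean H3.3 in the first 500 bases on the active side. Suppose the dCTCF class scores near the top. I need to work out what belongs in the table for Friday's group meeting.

That score ranks H3.3 enrichment. To rank dynamics I need something else, because the amount of H3.3 at a position depends on its removal as well as its deposition.

Here the difference changes the answer. In S2 cells, average low-salt H3.3 peaks just on the active side of dCTCF-bound boundaries, while metabolic labeling of new histones sinks below the neighboring level. The proposed window sits right over that spot. Several other classes behave likewise, including one with no clear insulator association. The mismatch is absent from classes marked mainly by JIL1, and at GAGA factor sites both signals rise. Similar H3.3 scores could therefore conceal labeling changes in opposite directions.

First, and most important, I'll get CATCH-IT labeling data from S2 cells, together with a nucleosome density track.

Second, I'll classify each boundary by the proteins bound within 1 kb, retaining a group for those with none of my three. One pooled curve could hide the very differences I'm after.

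Third, I'll orient all boundaries with the active side to the right, and average H3.3, labeling and density for each class, extending into both flanks.

Fourth, I'll check the proxy class by class. If H3.3 goes up relative to the flanks and labeling stays flat or falls, I won't use H3.3 to say anything about turnover in that class.

Fifth, I'll read the labeling with density in view. The dCTCF dip falls on nucleosome-depleted DNA. Those nucleosomes might be replaced slowly while favoring H3.3. Alternatively, depletion might lower labeling while low-salt extraction favors the remaining H3.3 particles. Neither explanation is established, so I'll write "lower labeling" and make no claim about the rate per nucleosome.

Friday's table will have a row per class and separate columns for H3.3 enrichment, labeling and density, and I'll sort it by labeling.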